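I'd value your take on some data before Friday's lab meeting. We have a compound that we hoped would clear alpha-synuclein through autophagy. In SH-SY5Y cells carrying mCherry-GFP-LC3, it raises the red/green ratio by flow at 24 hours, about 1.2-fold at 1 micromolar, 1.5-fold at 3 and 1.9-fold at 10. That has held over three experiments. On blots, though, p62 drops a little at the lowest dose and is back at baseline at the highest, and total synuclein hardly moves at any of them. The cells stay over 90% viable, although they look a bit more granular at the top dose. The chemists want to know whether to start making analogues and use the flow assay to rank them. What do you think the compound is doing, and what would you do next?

My best guess is that the compound accumulates in lysosomes and inflates the red signal without improving clearance, so I'd hold off on analogues. There may be mild induction at 1 micromolar, but the granularity and returning p62 suggest lysosomal stress at 10. Lysosomes that remain acidic but digest poorly would quench GFP while accumulating mCherry. A fluorescent compound could give the same result.

Before Friday, replot the channels separately. GFP loss reflects delivery to lysosomes, and accompanying mCherry loss supports degradation. Rising red with steady green suggests accumulation, especially if side scatter rises too. Also run parental cells treated for 24 hours to check for fluorescence, and ask the chemists whether the compound is a lipophilic amine.

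Next, blot LC3-II and p62 at each dose, with and without 100 nM bafilomycin for the last four hours, alongside 250 nM Torin 1. An inducer raises LC3-II beyond bafilomycin alone, while a blocker narrows the gap between the pairs. LysoTracker and DQ-BSA will show whether lysosomes are enlarged and still digesting.

Real induction remains possible, because transcription can replenish p62 and synuclein turns over slowly. Check p62 mRNA and measure synuclein at 72 hours.

I'd start chemistry if synuclein falls and ATG7 knockdown prevents it. Ranking on the ratio alone could select for better lysosomal disruptors and miss inducers that lower both colours. Score the two losses separately, correcting each for nonspecific changes against identically treated cells expressing mCherry-GFP without LC3. Red may not fall in every line, so first check that Torin lowers it in yours and bafilomycin prevents that.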